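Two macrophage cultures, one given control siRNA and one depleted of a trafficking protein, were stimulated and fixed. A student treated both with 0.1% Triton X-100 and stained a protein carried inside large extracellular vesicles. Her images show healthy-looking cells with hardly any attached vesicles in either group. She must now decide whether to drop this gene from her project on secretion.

**Can she rule the gene out?** No. Detergent may have stripped both groups, hiding any difference. Fixed vesicles can come off in as little as 0.01% SDS with 0.004% Triton.

**What should she change?** She should permeabilize fresh coverslips in PBS containing 0.0015% SDS and 0.0006% Triton for 8 minutes at room temperature, then give one gentle wash.

**Will those counts be complete?** No, roughly half may still disappear. That figure is loosely established, so she should compare each group's transmitted-light counts before and after staining.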